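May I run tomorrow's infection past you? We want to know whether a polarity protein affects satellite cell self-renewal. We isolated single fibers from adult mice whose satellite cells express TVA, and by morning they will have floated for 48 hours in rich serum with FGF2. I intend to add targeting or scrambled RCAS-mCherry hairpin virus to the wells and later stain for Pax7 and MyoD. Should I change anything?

Go ahead as planned. Special delivery matters when satellite cells must stay quiescent, since RCAS prefers cycling targets and injury rouses them. Concentrated virus injected repeatedly by tail vein can then label enough cells in intact muscle. More MyoD and red fibers signal activation against three-week controls that are above 95% Pax7+ and below 5% MyoD+. Success varies by lab, so test that route before relying on it. After 48 hours in serum, however, your cells are already entering division. Infect the wells and compare Pax7+, MyoD-negative fractions among labeled progeny.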